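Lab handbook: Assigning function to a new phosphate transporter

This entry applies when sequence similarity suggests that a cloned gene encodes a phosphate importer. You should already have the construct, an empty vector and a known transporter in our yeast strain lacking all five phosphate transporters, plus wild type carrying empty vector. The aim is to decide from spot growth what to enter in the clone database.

A hasty "inactive" entry can mislabel a weak transporter that simply cannot feed the cell unaided. Unless inorganic phosphate (Pi) alone gives clear rescue, complete both series below.

1. Pour selective glucose plates at 0, 0.1, 1 and 10 mM Pi, with and without 1 mM glycerol-3-phosphate (G3P). G3P sustains background growth, allowing small contributions to emerge. Add it filter-sterilized to cooled medium, because hydrolysis releases Pi.
2. Pregrow with 1 mM G3P, so that growth does not depend on the candidate.
3. Wash and starve of phosphorus for four hours to reduce carryover.
4. Spot 5 µL of tenfold dilutions from an OD₆₀₀ of 0.5, keeping all strains together for a fair comparison.
5. Allow about three days at 28°C with G3P and up to six without, since unaided rescue can be slow.
6. Credit only a Pi-dependent advantage over empty vector, because G3P nourishes that control too.
7. Record G3P-only positives as provisional, since few proteins have been tested this way. Check liquid growth and cellular phosphorus, and use radiolabeled uptake for proof.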